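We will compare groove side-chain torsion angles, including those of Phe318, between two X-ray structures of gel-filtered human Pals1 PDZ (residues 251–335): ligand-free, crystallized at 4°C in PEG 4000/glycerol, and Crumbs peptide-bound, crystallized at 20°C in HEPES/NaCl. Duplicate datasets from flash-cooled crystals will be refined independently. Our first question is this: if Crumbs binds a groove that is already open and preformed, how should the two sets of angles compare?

I take a preformed groove to mean that its side chains already sit roughly where the peptide needs them, so binding should require little rotation. What I need to consider is whether these crystals could make such a groove look different in the two structures.

The conditions differ, so the packing may too, and a neighbouring molecule could push a side chain into another rotamer. That is common for exposed lysines and glutamates. To mimic a gate, though, it would have to move Phe318 or another pocket residue into the peptide's path, which would usually take a nearby contact visible among the symmetry mates. The growth temperatures worry me less, since 16 degrees is unlikely to switch a strongly preferred rotamer and both crystals are flash-cooled. Duplicate datasets will show precision, although they will share any packing effect.

I also ask whether the ligand-free groove will really be empty. PDZ domains bind C-termini, so a neighbour's tail, or perhaps glycerol, could occupy it despite gel filtration. An occupant ordered enough to hold the groove open should appear in the density. It also wouldn't change the prediction for a groove that is already open, although it would weaken the reverse argument from matching angles to preformation.

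So I expect the two sets of angles to agree closely. Well-ordered groove residues, including Phe318, should occupy the same rotamers, with differences of roughly 10 to 20 degrees or less, while a few flexible rim residues may vary more. I would treat phenylalanine χ2 values 180 degrees apart as identical, and superposing the peptide onto the free structure should produce no serious clashes. If Phe318 instead shifts by about 120 degrees in χ1 and blocks the empty groove, with clear density and no lattice contact to explain it, that would argue against a preformed site.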